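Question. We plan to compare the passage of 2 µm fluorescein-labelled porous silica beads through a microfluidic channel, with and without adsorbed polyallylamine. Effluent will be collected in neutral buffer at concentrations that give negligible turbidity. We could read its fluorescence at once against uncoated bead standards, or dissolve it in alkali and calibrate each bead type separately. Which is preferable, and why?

Model answer. Light scattering is the usual concern with beads, but these suspensions are too dilute for it to matter. The real issue is that the experimental variable also changes the reporter's surroundings. An effect on signal production is then indistinguishable from an effect on quantity. Certain DNA-binding polymers, for example, darken ethidium dye directly, exaggerating how well they keep it out of DNA.

If polyallylamine darkens fluorescein, beads that pass through will be counted as stuck in the channel. There is reason to suspect this, because another amine-rich coating, PEG-PEI, can dim mesoporous silica with co-condensed FITC about 5- to 20-fold, although its positive charge suggests brightening. Neither that size nor that direction is assured for these beads.

The second method is safer. Settle the suspicion by reading coated and uncoated beads at equal silica concentration. Prepare standards from each inlet suspension in the same buffer, and rock them alongside the effluents overnight in 1 M NaOH. Confirm that these larger beads have dissolved, then read at 490/520 nm and convert each effluent with the curve for its own bead type.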